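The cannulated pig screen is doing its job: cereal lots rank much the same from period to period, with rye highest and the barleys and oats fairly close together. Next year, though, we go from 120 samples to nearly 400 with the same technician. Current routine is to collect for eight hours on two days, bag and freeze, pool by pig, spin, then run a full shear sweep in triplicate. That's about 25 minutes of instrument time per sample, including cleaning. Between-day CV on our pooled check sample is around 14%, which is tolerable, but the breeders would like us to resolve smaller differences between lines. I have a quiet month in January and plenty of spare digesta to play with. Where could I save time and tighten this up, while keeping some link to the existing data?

First check whether freezing is bunching your barleys and oats together. It can hide nearly all the viscosity from beta-glucan, probably by aggregating it, and heating can bring viscosity back. Rye owes more to arabinoxylan, so your ranking could be repeatable yet biased.

To save time, I would replace the triplicate sweeps with one short reading at a shear rate within your existing sweep. At about seven minutes including cleaning, 400 samples would take no more instrument time than 120 do now. Repeat sweeps also do little for between-day variation, which probably comes mostly from handling.

For January, I would work in this order:

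1. Split thawed supernatants from each cereal and a low-viscosity control, which heating also thickens. Heat one portion sealed at 80 °C for ten minutes, cool, and read both. Try heating before spinning too, since aggregates may pellet. Heated values may differ from those in the pig, so include some samples also read fresh, and adopt the preparation that tracks them best.
2. Reanalyse the old data using only the first replicate at one shear rate, perhaps 50 s⁻¹, and confirm that the rankings hold.
3. Run spare digesta across five days, with separate thaws, spins and loadings, to locate the variation.
4. Standardise the worst step. I would suspect thawing and holding time, since enzymes keep degrading the fibre. Thaw cold, keep spinning and any heating identical, and read at a fixed time and temperature.
5. Freeze a year's supply of well-mixed, single-use check aliquots, high and low, to run daily.
6. Measure 30 to 40 samples spanning your range by both methods. If heating reorders the lines, no conversion will hold, and unheated readings are your link. Afterwards, keep an unheated full sweep on every tenth sample.

Before promising better resolution, estimate pig and period variance from the existing data. If these dominate, more pigs per line and a reference cereal in each period will help more than a tighter assay. Should collection become the bottleneck, prescreen lines by in vitro extract viscosity, once checked against your pig rankings.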